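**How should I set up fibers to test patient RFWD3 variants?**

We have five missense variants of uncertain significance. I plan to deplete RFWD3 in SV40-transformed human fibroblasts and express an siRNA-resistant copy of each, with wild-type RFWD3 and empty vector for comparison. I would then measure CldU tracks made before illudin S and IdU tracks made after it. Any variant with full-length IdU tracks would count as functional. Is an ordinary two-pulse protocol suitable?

**Best answer**

Change the timing first. If IdU goes in right after the drug, you risk scoring a defective variant as functional.

There is a human SV40-transformed fibroblast line in which even PCNA-K164R, a damage tolerance mutant, shows little shortening immediately after illudin S. Label 3 h after washout and its tracks are significantly shortened, whereas wild-type tracks are not. The later label also picks up RFWD3 depletion in those cells.

Pulse with 25 µM CldU for 30 min and treat with 50 ng/ml illudin S for 1 h. Wash, leave the cells in drug-free medium for 3 h, and then pulse with 250 µM IdU for 30 min. Give every construct a vehicle dish and check that expression is comparable. Don't filter for joined two-color tracks, because 4 h of unlabeled synthesis lies between the pulses. Just compare the lengths of the two colors.

Your empty-vector cells must show drug-dependent shortening, and wild-type RFWD3 must rescue it. Call a variant functional in this assay only if it matches that rescue after the wait.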